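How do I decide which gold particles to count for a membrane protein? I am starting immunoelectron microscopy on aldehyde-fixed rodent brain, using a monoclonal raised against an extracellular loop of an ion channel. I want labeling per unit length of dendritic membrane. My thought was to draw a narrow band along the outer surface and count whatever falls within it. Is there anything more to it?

Find out which side your antibody labels before placing the band. The immunogen can mislead you. K57/1 was raised against an extracellular loop of Kv4.2, yet it specifically labels the cytoplasmic side in fixed rodent amygdala, where your band would miss most of its signal. That is one qualitative example with no known cause, so yours may well label outside.

Look first for images of your exact antibody in similarly fixed tissue, and trust those over a topology diagram. Then run a permeabilized pilot and tally particles on both sides of sharply cross-sectioned membranes. In parallel, use an antibody against an intracellular part of the channel, and process knockout tissue identically.

Cross-check with peroxidase, which shows the labeled compartment, or with SDS-digested replicas, inspecting both faces. Cytoplasmic epitopes normally label the protoplasmic face, and extracellular ones the exoplasmic face.

If inner label predominates, matches the second antibody and is lost in the knockout, accept it as specific. Place your band according to what you observed, then divide counts by membrane length.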